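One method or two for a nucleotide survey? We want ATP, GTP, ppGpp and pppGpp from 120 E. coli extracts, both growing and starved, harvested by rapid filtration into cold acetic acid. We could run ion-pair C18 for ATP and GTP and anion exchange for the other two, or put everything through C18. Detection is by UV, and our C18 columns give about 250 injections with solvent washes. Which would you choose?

Best answer: Nucleotide turnover during harvest is the usual concern, but your fast filtration and acid quench deal with that.

I'd question letting one lifetime figure vouch for several compounds. As a surface collects material from successive samples, the compound most attracted to that material deteriorates first, while the others go on looking respectable.

In your survey that compound is ppGpp. Its peak can divide into a sharp part and a flat part within 30–50 injections, probably because retained divalent metals hold its phosphates. Count only the sharp part and you'll understate the starvation response, even with acceptable ATP and GTP peaks. This method also has a separate limitation: on a well-maintained column, basal ppGpp may be invisible and pppGpp may not appear at all.

Since you need both, choose two methods. Use a 5 µm, 150 × 4.6 mm strong anion-exchange column with 0.36 M ammonium phosphate, pH 3.4, containing 2.5% acetonitrile. Run it isocratically at 1.5 mL/min, detect at 252 nm, and harvest about five OD600 units for basal ppGpp.

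Give the C18 a routine wash with 50 mM EDTA at pH 8.0 too, provided it tolerates that pH. This restores ppGpp and sharpens the triphosphates you'll be measuring there. Start with every 20–25 injections, rinsing with 5% acetonitrile on either side so that the EDTA never meets strong solvent.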